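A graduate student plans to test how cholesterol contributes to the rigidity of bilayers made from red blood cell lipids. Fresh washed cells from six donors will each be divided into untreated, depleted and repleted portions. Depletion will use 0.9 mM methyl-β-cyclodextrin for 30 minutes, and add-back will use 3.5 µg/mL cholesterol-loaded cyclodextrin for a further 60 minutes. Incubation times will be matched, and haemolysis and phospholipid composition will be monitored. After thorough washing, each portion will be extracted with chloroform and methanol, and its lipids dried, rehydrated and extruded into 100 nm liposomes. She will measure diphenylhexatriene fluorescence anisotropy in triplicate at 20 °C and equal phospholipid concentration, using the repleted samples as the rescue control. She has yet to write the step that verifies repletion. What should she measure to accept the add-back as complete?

The anisotropy will be measured in liposomes made from extracted lipids, and that determines what repletion has to mean. Extraction erases leaflet asymmetry, membrane domains and attachment to the cytoskeleton. What carries through is lipid composition, so the rescue needs to restore the proportion of cholesterol in that mixture.

Consider the usual objection to a bulk cholesterol assay, which is that it counts cholesterol stuck to the cell surface along with cholesterol properly inserted in the membrane. That would matter if she were measuring the rigidity of intact cells. Here, thorough washing should remove the soluble complexes, and any remaining cholesterol that enters the extract is mixed with the other lipids before new bilayers form. Its former location no longer matters, so a probe of membrane insertion would add little. Nor should internal stores mislead her, since mature red cells lack organelles and contain almost no cholesteryl ester.

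Cyclodextrin can also remove phospholipids or damage cells, but she is already monitoring phospholipid composition and haemolysis. Unequal recovery could distort cholesterol measured per tube, which is why it should be divided by the phospholipid in the same sample. Whether 3.5 µg/mL supplies enough depends on the cell density and on whether that figure describes cholesterol or the whole complex. The dose therefore cannot guarantee repletion, but a shortfall would show up directly in the ratio.

Could recovery of anisotropy itself be the test? That would be circular, because whether restoring cholesterol restores anisotropy is the question the rescue is meant to answer.

We can be confident, then, that the ordinary chemical measurement is the right one. She should measure cholesterol in an aliquot of each lipid extract with a cholesterol oxidase assay, measure phospholipid by phosphate assay, and calculate the molar ratio. Untreated samples will probably fall around 0.8 to 1.0. She can accept add-back as complete when the depleted portion shows a clear fall and the repleted portion returns to the same donor's untreated value, within a margin set beforehand from assay precision and small relative to that fall.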